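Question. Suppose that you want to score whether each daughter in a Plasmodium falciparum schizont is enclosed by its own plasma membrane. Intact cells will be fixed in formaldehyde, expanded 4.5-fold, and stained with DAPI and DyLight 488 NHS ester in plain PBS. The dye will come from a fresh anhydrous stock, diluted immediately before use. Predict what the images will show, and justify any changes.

Model answer. Hydrolysis of the ester is unlikely to spoil the staining, since the stock is dry and freshly diluted.

However, the score relies on a general stain revealing a thin boundary. What such a stain picks out can vary with the liquid carrying it, so a structure may be present yet inconspicuous. Here, plain PBS will emphasise rhoptries and other protein-dense bodies, and fully enclosed daughters could be scored as unfinished.

I would instead apply the dye at 10 µg/mL in PBS containing 3% BSA, for 2.5 hours at room temperature in the dark. By an unknown mechanism, this brings out the red cell, parasite and nuclear membranes. I would confirm the outlines in mature schizonts, then score enclosure by eye, because automated whole-cell segmentation needs separate validation. To count the nuclei in those segmented schizonts, I would subtract the NHS channel from DAPI, which helps to separate neighbours in 3D.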